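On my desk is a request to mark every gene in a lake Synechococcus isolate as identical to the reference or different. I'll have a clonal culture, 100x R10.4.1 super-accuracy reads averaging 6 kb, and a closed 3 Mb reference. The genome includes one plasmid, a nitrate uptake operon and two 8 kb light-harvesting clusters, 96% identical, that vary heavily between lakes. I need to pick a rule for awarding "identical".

The tempting rule is enough coverage and no variants. But that presumes every read is in its proper place, and I have two long segments that could pass for one another. Add many real differences, and the closest match stops being a dependable guide to origin. Evidence from separate places gets averaged, and a clear change becomes an ambiguous one that goes unreported.

My light-harvesting clusters fit that description, and many reads will be too short to span one. They could swap reads with no dip in depth, leaving Clair3 silent at true SNPs. I'd be labelling altered pigment genes identical.

So within variant-dense repeats, coverage plus silence will earn only "unresolved". I'll locate repeats by self-alignment with `nucmer --maxmatch --nosimplify`, then count differences in 100 bp windows, uncalled ones included, to flag those above background. Most repeats are called properly, so I won't mask them wholesale. For flagged copies, I'll inspect allele fractions and rerun with Medaka on the matching basecaller model, a promising but barely tested rescue. I'll also count the reads that reach well into unique flanks and make a consensus for each copy, using a spanning assembly if needed. A gene there becomes "identical" only when its own copy's reads give nearly uniform reference support.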